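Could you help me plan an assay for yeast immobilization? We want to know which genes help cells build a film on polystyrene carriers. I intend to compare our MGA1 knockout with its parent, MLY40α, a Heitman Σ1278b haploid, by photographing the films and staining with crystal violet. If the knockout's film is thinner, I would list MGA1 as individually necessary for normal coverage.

Begin by sequencing RIM15 position 1216 in both strains, because MLY40α carries a G-to-T stop there. For colony wrinkling in this lineage's haploids, RIM15 loss aggravates an otherwise minor MGA1 deletion defect. Films on plastic may or may not follow suit, but if they do, you would blame one gene for two losses.

If either reads T, assay parent and knockout with and without intact RIM15, all as haploids of one mating type. Keep your conclusion if the defect persists unchanged. If it shrinks, report the interaction and list the intact-RIM15 value.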